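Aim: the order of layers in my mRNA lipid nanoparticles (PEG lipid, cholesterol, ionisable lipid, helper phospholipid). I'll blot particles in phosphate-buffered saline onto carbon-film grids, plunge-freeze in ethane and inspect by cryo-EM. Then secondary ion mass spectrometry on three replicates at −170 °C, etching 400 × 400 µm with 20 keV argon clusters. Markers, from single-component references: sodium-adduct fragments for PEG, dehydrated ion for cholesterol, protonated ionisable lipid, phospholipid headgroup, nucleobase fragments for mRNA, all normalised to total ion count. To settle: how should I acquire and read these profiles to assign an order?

Acquire spectra continuously from the untouched surface in small dose steps, including water and carbon-support signals. Plot each marker against ion dose, and assign outside-to-inside order by its first rise and peak, accepting separations that recur in all three replicates.

Sputtering removes the outermost material first. The crater averages very many spheres, which would scramble the order if they lay at random depths in thick ice. Blotting, however, leaves a film roughly one particle thick, which the cryo-EM will show, so their tops are approximately aligned. Curvature broadens the transitions, and overlapping markers should be reported as unresolved. Compare curve positions, since heights also depend on ionisation efficiency.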